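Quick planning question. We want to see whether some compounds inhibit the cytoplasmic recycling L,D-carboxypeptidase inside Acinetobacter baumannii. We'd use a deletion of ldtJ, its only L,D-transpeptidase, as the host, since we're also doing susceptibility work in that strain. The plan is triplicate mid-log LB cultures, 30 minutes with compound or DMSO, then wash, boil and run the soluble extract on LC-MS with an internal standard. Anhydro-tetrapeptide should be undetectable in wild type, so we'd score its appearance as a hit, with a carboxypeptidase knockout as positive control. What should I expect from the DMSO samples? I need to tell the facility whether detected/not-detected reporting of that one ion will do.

The expectation of no anhydro-tetrapeptide belongs to wild type, but the DMSO cultures will be the ldtJ deletion. Whether it carries over depends on what that deletion does to the metabolite's supply.

An L,D-transpeptidase consumes tetrapeptide stems in the periplasm, removing the terminal D-alanine as it forms 3–3 crosslinks or exchanges that residue, and such enzymes can also trim stems to tripeptides. Without the only one, I expect a wall richer in ordinary tetrapeptides. Turnover then sends a larger share of tetrapeptide fragments into the cytoplasm, where they are the substrate of the very carboxypeptidase being assayed. If the envelope defect also speeds turnover, the load rises further.

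The carboxypeptidase might have enough spare capacity to keep that pool invisible. But a steady-state substrate pool generally rises with its supply, and LC-MS is sensitive, so there is a real risk of a peak with no inhibitor present. If it sits well above the detection limit, every sample scores as a hit. If it sits near the limit, small variations in recovery will create hits at random. The carboxypeptidase knockout shows that the ion can be detected when the enzyme is absent, which tells me nothing about this baseline.

Other differences trouble me less. The vehicle control accounts for DMSO, washing removes most fragments shed into the medium, and the internal standard helps correct for extraction and ionization differences. Thirty minutes limits how far the cultures can diverge in density, although it is long enough for substantial recycling in growing cells. None of that makes a nonzero background disappear, and a yes-or-no report would discard the information needed to see an increase above it.

So I would expect that the DMSO samples may well contain anhydro-tetrapeptide, at a level I can't predict, and tell the facility that detected/not-detected will not do. I would request integrated peak areas relative to the internal standard for every sample, and score hits as reproducible increases over the DMSO-treated ldtJ deletion from the same run.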